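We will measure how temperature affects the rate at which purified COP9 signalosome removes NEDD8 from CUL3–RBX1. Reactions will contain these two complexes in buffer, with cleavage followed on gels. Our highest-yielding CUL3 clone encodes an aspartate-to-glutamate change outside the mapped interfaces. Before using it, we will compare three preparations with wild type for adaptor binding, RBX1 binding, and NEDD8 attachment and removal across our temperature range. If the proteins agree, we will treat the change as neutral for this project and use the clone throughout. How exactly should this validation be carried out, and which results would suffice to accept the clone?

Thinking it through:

An aspartate-to-glutamate change preserves charge but can still disturb a helix cap or local packing, so lying outside mapped interfaces does not guarantee neutrality. Mild destabilization might appear only when warm, and the signalosome contacts cullins extensively. However, the proposed comparison measures the very reaction of interest across the relevant temperatures, so either effect should show up if it matters. Effects on cellular partners cannot intrude in a reaction containing only two purified complexes.

That leaves me with the task of demonstrating equivalence. I would make three independent preparations of each protein, paired by day, with identical tags and purification. Size exclusion and gel densitometry would establish monodispersity and RBX1 stoichiometry, a titration with one BTB adaptor would give affinity, and neddylation time courses would give attachment rate and extent. Repurifying the conjugates then removes the enzymes that could reattach NEDD8.

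For cleavage, I would use one signalosome batch and matched concentrations of singly neddylated substrate, at the concentration planned for the project. Five temperatures including both extremes should do, with pH adjusted at each and equal preincubation times. Each reaction needs about five quenched samples within the first 20 percent of cleavage, quantified in the gel's linear range. If the project will report kinetic constants, the comparison should use the same substrate titration.

I would fix the margins beforehand, tightening them if smaller effects matter. Reasonable criteria are matching RBX1 stoichiometry, adaptor affinity within twofold, neddylation rates within about 25 percent, and a 90 percent confidence interval for the cleavage rate ratio within 0.8 to 1.25 at each temperature, with no systematic drift. Preparations are the replicates, and an overly wide interval calls for more of them.

I expect the variant to pass. If it does, those results suffice, and I would use the clone throughout, noting the substitution in the methods.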